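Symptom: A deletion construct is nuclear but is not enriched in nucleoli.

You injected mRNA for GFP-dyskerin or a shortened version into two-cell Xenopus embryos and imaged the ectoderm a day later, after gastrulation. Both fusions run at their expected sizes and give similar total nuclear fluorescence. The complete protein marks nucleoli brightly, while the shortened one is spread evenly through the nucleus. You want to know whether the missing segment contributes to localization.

Dismissing this result as an artifact would discard a real targeting defect. False negatives arise in full-grown oocytes, where new protein must join existing nucleoli whose binding sites are probably filled and slow to exchange. Your cells are embryonic, however. They built their nucleoli with the fusion present, and the complete protein accumulates.

Score the deletion as usual. Subtract background, divide nucleolar by nucleoplasmic intensity, and compare the constructs across several embryos. A fall to about one means that the segment is needed for enrichment, whether directly or through folding or partner binding.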